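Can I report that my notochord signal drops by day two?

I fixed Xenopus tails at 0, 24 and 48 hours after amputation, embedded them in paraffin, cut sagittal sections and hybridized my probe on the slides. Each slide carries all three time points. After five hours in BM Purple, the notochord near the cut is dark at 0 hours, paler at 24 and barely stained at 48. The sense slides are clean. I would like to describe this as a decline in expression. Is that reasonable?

A notochord can only stain if probe and antibody get into it, and in a whole tail that depends on the state of the wound. A fresh cut lets them in, whereas a day later epithelium has covered the end. Whole mounts can therefore show a false decline. For those, you would work out conditions on healed tails, using 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween and roughly 24 hours in BM Purple with levamisole.

You, however, sectioned before hybridizing. The microtome exposed the inside of the notochord at every time point, so healing had no say in where your reagents went. Your reading is reasonable, and you can keep your protocol. Extra digestion would mainly risk damaging the sections.

I would finish the job in the normal way:

1. Pick sections that pass through the notochord at a comparable depth and include the same region relative to the amputation plane.
2. Check that the notochord cells are still on the slide. Much of this tissue is vacuole, and a torn section can look like a negative one.
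3. Compare time points within each slide, where they shared reagents and development time.
4. Judge each against its matched sense control.
5. Score several animals per time point as strong, weak or undetected, with the labels hidden where possible. Count animals as your replicates, since neighboring sections are not independent.
6. Repeat with another clutch, and photograph everything at the same settings.

If the pattern holds, write that notochord expression near the cut declines over the first two days. Keep the claim qualitative, because BM Purple intensity does not give a fold change and faint staining does not establish that the gene is completely off. Hybridization on sections is just what I would have requested to confirm a whole-mount result, and you already have it.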